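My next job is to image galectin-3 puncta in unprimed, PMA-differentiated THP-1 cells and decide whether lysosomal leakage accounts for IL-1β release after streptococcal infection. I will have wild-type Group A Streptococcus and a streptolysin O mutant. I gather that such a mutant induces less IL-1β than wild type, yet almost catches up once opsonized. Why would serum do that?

The cause isn't settled. What I can rely on is that these cells ingest more of that mutant than of wild type, and serum pushes its uptake higher. Numbers might compensate for weaker induction, but serum could also act on signalling or on the bacteria. More ingestion needn't mean more cytokine, since opsonized Francisella enters human macrophages far better and elicits less IL-1β.

Before linking puncta to release, then, I need both strains with and without serum. I'll stain bacteria in one colour before permeabilization and another afterwards, counting those with only the second colour as internal. Parallel wells will supply IL-1β and early and late colony counts.

If burdens differ, I'll titrate the inocula until they overlap. An IL-1β deficit returning in the opsonized mutant would favour compensation by numbers, bearing in mind that the cells would now face unequal numbers outside. Images at a single dose couldn't tell me that.

I'll book the first microscope session for inside-outside staining and choose the leakage doses from those counts.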